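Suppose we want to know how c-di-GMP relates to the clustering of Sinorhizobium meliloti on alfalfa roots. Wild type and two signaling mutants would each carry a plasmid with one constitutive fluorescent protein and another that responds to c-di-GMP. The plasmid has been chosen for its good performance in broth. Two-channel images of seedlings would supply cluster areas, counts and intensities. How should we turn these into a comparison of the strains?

Each channel records bacterial fluorescence plus background. Both bacterial signals scale with the amount of cell material, so outlining clusters in the constitutive channel gives a relative reading:

R = (responsive − its background) / (constitutive − its background).

However, every outline encloses something built by cells carrying the sensor, and division cannot undo a change in what they built. In squid, the sensor pFY4535 leaves high-c-di-GMP Vibrio fischeri in small, diffuse groups, despite working in culture. Whether anything similar happens on alfalfa is unknown.

To separate strain from label, we must therefore vary the label within each strain. Inoculate separate seedlings with constitutive-GFP versions, using the same dose and imaging time, and take morphology from these. Use enough plants to reveal normal variation in area, number and compactness. Begin with the highest-signal strain and cover all three, since agreement in wild type cannot vouch for a mutant.

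Where the versions agree, use the sensor clusters and calculate R, though agreement does not establish its accuracy. Where they disagree, add a constitutive-mCherry version. If that sides with GFP, withhold the strain's root reading. If it sides with the sensor, keep R and make mCherry the reference.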